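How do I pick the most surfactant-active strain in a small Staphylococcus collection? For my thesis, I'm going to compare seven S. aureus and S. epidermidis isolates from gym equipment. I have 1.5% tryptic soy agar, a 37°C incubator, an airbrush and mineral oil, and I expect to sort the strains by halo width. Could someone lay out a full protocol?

The strain with the widest halo doesn't always have the most active colony extract. On your medium at 37°C, S. epidermidis L0021-06 has a larger 24-hour halo than S. aureus L0021-02, yet S. aureus comes out ahead when extracts of rinsed 18-hour colonies are tested for drop spreading. Sorting by halo alone can therefore hide activity, and the most useful change to your plan is to run both assays.

1. Grow three independent overnight cultures of every isolate in tryptic soy broth.
2. Spot 5 µL of each onto parallel plates of 1.5% tryptic soy agar and incubate at 37°C. Allow one set for spraying and two for extracts.
3. At 18 hours, rinse the colonies from one unsprayed set with water. Suspend each strain in 500 µL of sterile water and vortex for 10 seconds.
4. At 24 hours, airbrush the halo set with a fine mist of mineral oil. Photograph it straight away and measure the halos.
5. Also at 24 hours, suspend unrinsed colonies from the remaining set and match their optical densities. These are your handling controls.
6. As each suspension is ready, place 20 µL on Parafilm M alongside drops of water and 1% SDS. Measure the diameters after one minute. A broader drop shows higher activity.
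7. Rank the isolates separately for each assay, and compare any change in order with the variation among replicates.

Don't read a reversal as proof of a solubility difference. Less soluble phenol-soluble modulins lingering near the colony are one candidate explanation, but sample handling is another. It is also unresolved which assay better tracks how much surfactant a strain makes.

If one isolate tops both lists, say so in your thesis. If the order flips beyond replicate error, present both lists and state which assay puts which isolate first.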